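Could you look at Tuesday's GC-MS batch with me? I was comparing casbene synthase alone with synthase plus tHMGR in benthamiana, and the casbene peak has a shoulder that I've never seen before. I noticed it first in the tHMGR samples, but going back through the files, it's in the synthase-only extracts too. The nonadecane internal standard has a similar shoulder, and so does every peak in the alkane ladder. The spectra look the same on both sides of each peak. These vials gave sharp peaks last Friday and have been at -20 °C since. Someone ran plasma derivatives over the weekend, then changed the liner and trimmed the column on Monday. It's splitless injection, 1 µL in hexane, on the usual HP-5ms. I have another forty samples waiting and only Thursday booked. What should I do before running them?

My best bet is a poor column cut or wrong insertion depth from Monday's maintenance. Shoulders on every peak, including the ladder, with matching spectra point to sample introduction, so your extracts and tHMGR aren't to blame.

Before Thursday if possible, check these in order:

- Confirm that your method is unchanged, especially the starting oven temperature, injection speed and purge time. For splitless hexane, start at about 50 °C so the solvent focuses properly. Check that the wash vials weren't left with a polar solvent.
- Cool the inlet and oven, then remove 10 to 20 cm of column, cutting after threading a new ferrule. Check with a magnifier that the end is square and clean, and reinstall at the specified depth, typically 4 to 6 mm above the ferrule on an Agilent split/splitless inlet.
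- While it's open, check the liner, since the wrong type or misplaced wool can also split peaks. Fit a fresh deactivated single-taper splitless liner with wool at the bottom, plus a new septum and O-ring.
- If the shoulders persist, suspect residue from the plasma samples, although that more often causes tailing. Trim another 0.5 to 1 m and replace the inlet seal.

After reassembly, check air and water, then inject a hexane blank, the ladder and one of Friday's extracts. Go ahead when peak shapes and the casbene to nonadecane ratio match Friday's. Trimming brings peaks forward, so update the column length and any SIM windows.

If it's still wrong, try the ladder at a 10:1 split. Sharp peaks suggest a focusing or vaporization problem, and you could run split, with matching standards, if casbene is strong enough. Otherwise, keep the samples frozen and swap the column or rebook.

Forty 30-minute cycles take twenty hours before controls, so ask for the overnight slot. Randomize the order, repeat a check extract every ten injections, and rerun Tuesday's vials if time allows.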